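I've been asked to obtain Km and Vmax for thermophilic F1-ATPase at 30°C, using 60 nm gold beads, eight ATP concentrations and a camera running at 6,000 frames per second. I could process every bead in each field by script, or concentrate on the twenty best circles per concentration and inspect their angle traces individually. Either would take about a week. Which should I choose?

The second route makes tidiness a condition of being counted. Real signals are often untidy, so a strict standard removes a whole category of them unexamined. I remember this from single-cell genomics, where requiring every read from a chromosome to support a deletion loses real deletions, because a few reads get misaligned.

My imperfect positives would be rotors whose tracks look like blobs, and they may be the majority. The handsome circles can run slow, perhaps through extra drag, though that's unproven. I could report a Vmax some 20% too low and see nothing wrong with Km or the curve.

So I'll process everything, but my script mustn't count angles, since noise near the orbit's centre erases turns. It will both select and measure from the spectrum of x + iy. With F as forward power and R as reverse, I'll require sum(F − R)/sum(F + R), drift excluded, to reach 0.15 overall and 0.2 while spinning. I'll tighten those values against a chamber without ATP, then take each speed from the centre of a Gaussian fitted to F − R.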